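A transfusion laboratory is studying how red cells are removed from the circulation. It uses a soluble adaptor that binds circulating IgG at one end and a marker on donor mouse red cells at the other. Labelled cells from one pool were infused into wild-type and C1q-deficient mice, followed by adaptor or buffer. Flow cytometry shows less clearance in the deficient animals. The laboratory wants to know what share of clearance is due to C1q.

Simply subtracting the strains' results would charge C1q with any difference in their antibodies too. To see why, define clearance as C = 1 − (recovery with adaptor / mean recovery with buffer). It depends on the host and on the IgG available. Calling the wild-type pool w and the knockout pool k, the observed gap is C(WT,w) − C(KO,k).

Adding and subtracting C(KO,w) splits this into:

[C(WT,w) − C(KO,w)] + [C(KO,w) − C(KO,k)].

The first bracket compares hosts with identical antibodies. The second compares antibodies in identical hosts, and it can be the whole gap. Lifelong immune deficiency can shift subclasses, which differ greatly in activity, so matching total concentrations does not remove it.

To shrink the second bracket, preload both strains, including buffer controls, with one batch of polyclonal IgG. Pilot the dose for this adaptor, confirm serum levels, and verify that IgG alone spares the red cells. Then estimate the gap again with a confidence interval.

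Persistence favours a direct C1q role. Closure means C1q is inessential given suitable IgG. Repeat with a submaximal adaptor dose if a small share would matter.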